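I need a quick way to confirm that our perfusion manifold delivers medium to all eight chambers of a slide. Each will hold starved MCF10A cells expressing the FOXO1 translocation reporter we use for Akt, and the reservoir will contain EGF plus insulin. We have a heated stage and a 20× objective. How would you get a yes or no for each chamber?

You would be watching a downstream sensor just after a stimulus that activates many pathways, when its movement may have more than one source. For about an hour, some export of this reporter is independent of Akt, probably owing to other kinases, so early scores overstate Akt's contribution.

That becomes an error only when you assign the movement to Akt. You are asking whether the medium arrived, and export triggered by that medium answers the question whichever kinase is responsible.

Use the early response. Take a few baseline frames, start the flow, and image each chamber every two minutes for half an hour. Count a prompt, clear rise in the cytoplasmic-to-nuclear ratio as a yes.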